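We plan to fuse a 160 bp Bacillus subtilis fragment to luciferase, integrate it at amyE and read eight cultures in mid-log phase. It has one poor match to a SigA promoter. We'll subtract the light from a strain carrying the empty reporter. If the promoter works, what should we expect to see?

You are taking your zero from a construct with output of its own. Whenever a reference contributes more than the sample's true background, correcting for it removes real signal. In worm embryos, the supposedly passive tracer dextran gathers around the division spindle, so normalising to it can erase a protein's enrichment there.

Your insert might lower the background, perhaps by reducing read-through, so a working promoter could net zero. That can happen with E. coli lacZ fusions; in Bacillus it is a suspicion to test.

Build the same fragment with the conserved −11 adenine changed to thymine, since SigA belongs to the sigma-70 family. Assay all three strains together and subtract the mutant. A reproducible drop on mutation indicates activity. Without that mutant, a tie with the empty reporter remains unresolved, however closely your eight cultures agree.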